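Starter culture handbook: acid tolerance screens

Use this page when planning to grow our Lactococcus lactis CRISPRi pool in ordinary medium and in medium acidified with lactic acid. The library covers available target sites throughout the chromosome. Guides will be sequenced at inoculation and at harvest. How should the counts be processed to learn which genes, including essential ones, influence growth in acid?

1. Tabulate all three samples by targeted strand. In S. aureus RN4220 antibiotic screens with constitutive dCas9, many ribosomal coding-strand guides disappear while milder template-strand guides still show phenotypes. Check for such loss here, without assuming that the response carries over to Lactococcus or acid.
2. Use coding-strand guides wherever counts hold up, because they repress strongly.
3. If an essential gene's coding-strand guides end below 10 reads in both media, report its template-strand guides separately as partial knockdowns. Comparing two nearly empty counts can hide a response.
4. Calculate log2(acid/ordinary) from normalized counts and subtract the intergenic median. Use only intergenic guides for the null, since template-strand guides may be active.
5. Record flat template-strand scores as inconclusive, as the knockdown may be too weak.
6. Compare gains with each guide's cost in ordinary medium. If they track, either fewer doublings in acid or protection tied to slow growth could be responsible.
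7. To test a gain directly, count colonies from one or two strains carrying those guides and a non-targeting control, with and without acid. Advance the genes whose benefit holds.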